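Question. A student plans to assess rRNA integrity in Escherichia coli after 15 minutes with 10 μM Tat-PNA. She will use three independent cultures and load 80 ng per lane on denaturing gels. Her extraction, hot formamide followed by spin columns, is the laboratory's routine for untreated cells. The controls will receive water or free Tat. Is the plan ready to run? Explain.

Model answer. Unequal loading often spoils gel comparisons, but every lane here receives the same mass. The weakness is that a method established on untreated material is being trusted on treated material. Whatever is added to a sample may affect its preparation as well as its biology, and controls lacking that addition cannot separate the two.

Here, neither control contains the intact conjugate. In Salmonella, Tat-PNA treatment followed by hot formamide extraction strongly shifts the 23S and 16S bands, even after column purification. Lysozyme lysis with the same columns gives normal bands, and free Tat is not known to cause the shift. The mechanism is unknown, so this is only a suspicion for E. coli. If it holds, however, both controls would look normal and the student would wrongly infer ribosome damage.

The plan therefore needs a pilot with both targeting and scrambled Tat-PNA. She should divide each treated culture, lysing half in formamide and half with 0.5 mg/mL lysozyme in TE, pH 8.0, for five minutes at room temperature. Both halves should go through the same type of column and run beside untreated RNA. If both conjugates shift the bands only after formamide, she should adopt lysozyme.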